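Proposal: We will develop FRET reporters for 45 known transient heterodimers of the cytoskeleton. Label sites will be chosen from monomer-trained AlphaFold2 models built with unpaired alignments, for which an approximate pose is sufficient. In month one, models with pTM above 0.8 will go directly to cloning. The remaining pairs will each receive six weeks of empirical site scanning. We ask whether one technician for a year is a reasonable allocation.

Review: The staffing depends on how many pairs enter the slow route, and that is decided entirely by the software's opinion of itself. Where adequate and useless predictions attract overlapping confidence, a cautious gate turns away adequate ones, and every estimate downstream carries the error.

In this project, a medium-accuracy dimer could guide labelling yet fall short of 0.8. Each such rejection would add six weeks of avoidable scanning, so the workload may be overstated. Substituting interface pLDDT is unlikely to help much, as its real strength is spotting highly accurate models.

I recommend settling the allocation after an additional scoring step. Interface energy can identify near-native models more reliably than either confidence measure, probably because wrong poses often leave the partners almost apart. Run Rosetta FastRelax on every model, with unramped constraints keeping backbone and side chains near their input positions. Obtain the REF15 cross-interface energy from InterfaceAnalyzer, and regard about −16 Rosetta units or lower as grounds for direct cloning, starting with pairs that also have high confidence. The gain has not been consistent across laboratories, so reserve part of month one to verify it and adjust the threshold on similar complexes of known structure. Then count the pairs left for scanning and budget from that number.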